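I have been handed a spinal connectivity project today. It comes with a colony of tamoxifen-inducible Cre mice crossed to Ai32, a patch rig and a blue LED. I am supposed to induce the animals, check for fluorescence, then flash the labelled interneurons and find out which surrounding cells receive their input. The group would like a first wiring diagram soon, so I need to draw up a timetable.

Photocurrent from induced Ai32 keeps rising for weeks, so a glowing cell may still be impossible to fire. At one week I might have 10 pA. Using ΔV ≈ I × R × (1 − exp(−t/τ)), with 1 GΩ input resistance, a 5 ms flash and a 30 ms time constant, I get just 1.5 mV. My diagram would miss real connections. I will therefore budget three weeks at minimum. Since that figure reflects just one driver, I will first patch labelled cells, try 0.1, 2 and 10 Hz, and use only rates that reliably produce spikes.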